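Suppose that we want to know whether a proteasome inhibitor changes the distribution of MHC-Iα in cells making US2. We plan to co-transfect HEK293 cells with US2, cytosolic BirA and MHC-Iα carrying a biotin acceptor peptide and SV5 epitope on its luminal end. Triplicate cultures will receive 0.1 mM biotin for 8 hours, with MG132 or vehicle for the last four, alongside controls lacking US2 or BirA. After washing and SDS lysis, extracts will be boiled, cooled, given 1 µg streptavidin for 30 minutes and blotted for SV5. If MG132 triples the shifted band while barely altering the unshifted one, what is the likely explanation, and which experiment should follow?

A streptavidin shift requires an accessible biotin, a complex that survives electrophoresis, and streptavidin in excess. Denatured MHC-Iα exposes its tag, and streptavidin added after cooling remains tetrameric and binds biotin well under ordinary SDS gel conditions, provided it is not reboiled. One microgram supplies roughly 70 pmol of sites, against probably a picomole or less of tagged protein per lane. Free biotin could compete, since each microlitre of medium carries 100 pmol, but washing should remove most of it. Exhausted streptavidin would also tend to cap the shifted band and push extra material into the unshifted one, which is the opposite of this result.

MG132 could raise expression from the transfected plasmids, but increased synthesis alone should enlarge the unshifted ER pool as well. A selective tripling within four hours fits slower removal of labelled molecules much better.

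The likely explanation is that US2 continues to expose the luminal end of MHC-Iα to cytosolic BirA, while MG132 prevents destruction of the biotinylated product. Dislocated chains therefore accumulate with little change in the unexposed pool. The shift should be absent without BirA and much weaker without US2.

Biotinylation shows cytosolic exposure without proving complete release, so the next experiment should be detergent-free fractionation of MG132 and vehicle cultures, with protease protection and cytosolic and ER luminal markers. BirA should be stopped during homogenisation, for example with EDTA and ATP depletion. Soluble, protease-sensitive, deglycosylated biotinylated chains would establish full dislocation, whereas membrane-bound, partly protected chains would indicate stalled intermediates.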